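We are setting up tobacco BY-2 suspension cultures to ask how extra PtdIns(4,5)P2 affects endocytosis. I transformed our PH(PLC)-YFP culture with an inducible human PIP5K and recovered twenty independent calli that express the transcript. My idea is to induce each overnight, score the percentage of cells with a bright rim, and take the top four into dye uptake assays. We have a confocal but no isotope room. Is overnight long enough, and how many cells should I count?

Counting more cells will not protect you from the main risk, which is that a productive culture may never form a rim. PH(PLC) can overlook a very large kinase-driven increase in Arabidopsis roots, possibly through competition from native proteins or rapid lipid turnover. That evidence does not cover BY-2 cells, so check your images against lipid measurements before trusting them.

Arrange phosphoinositide mass spectrometry, or find a collaborator who does ³²P labeling. Submit all twenty cultures and the parent, with at least three induced and three mock replicates each. Normalize PtdInsP2 and PtdInsP to total phospholipid, then divide induced by mock values for each lipid and for their ratio.

Pick cultures that resemble the parent when uninduced and reproducibly exceed its response in both PtdInsP2 and PtdInsP2/PtdInsP. Try a twofold threshold, remembering that it is unvalidated. Next, vary dose and time to find the shortest adequate induction.

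Your confocal can add support if a red PH(FAPP1) sensor leaves the plasma membrane as PtdIns4P is consumed. That depletion may itself affect uptake.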